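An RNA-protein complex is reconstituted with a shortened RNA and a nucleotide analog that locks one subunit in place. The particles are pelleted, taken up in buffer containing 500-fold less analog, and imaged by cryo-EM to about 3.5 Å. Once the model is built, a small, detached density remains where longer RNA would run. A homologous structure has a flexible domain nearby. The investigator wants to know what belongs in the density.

Such maps record particles that have passed through every preparation buffer. Shortening the RNA exposes stacking surfaces and basic residues, which concentrated nucleotide can occupy. Pelleting then carries some assembly liquid forward, giving C ≈ C_buffer + f × C_assembly, where f is its fraction of the final volume. Just 2% makes a nominal 500-fold dilution roughly 45-fold.

It follows that you should fit the analog before the homolog's domain. If its size, stacked base and phosphate contacts match, report a probable preparation artifact. Evidence for such retention is sparse, so check by reconstituting without the analog.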